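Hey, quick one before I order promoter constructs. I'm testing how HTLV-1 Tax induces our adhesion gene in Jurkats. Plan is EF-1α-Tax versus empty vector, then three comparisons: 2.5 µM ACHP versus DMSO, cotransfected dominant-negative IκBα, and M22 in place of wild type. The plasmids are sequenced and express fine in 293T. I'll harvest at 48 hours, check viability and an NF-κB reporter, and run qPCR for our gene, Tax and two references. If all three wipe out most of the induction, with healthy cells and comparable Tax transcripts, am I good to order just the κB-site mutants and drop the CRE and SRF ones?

Do the three comparisons fail in different ways? At first they seem to. ACHP could hit other kinases, but dominant-negative IκBα covers that. M22 should lose NF-κB activation while keeping CREB activation. Viability and two references make toxicity and normalization small worries.

Is there anything they share? All three lower NF-κB activity in the cell that is making Tax. Over 48 hours, Tax reshapes that cell, largely through NF-κB. Could that help sustain its own translation or stability? I think that is a real risk in T cells, though results on it differ between labs. If so, all three treatments would lower Tax protein. Its CREB and SRF outputs would then weaken too, and a gene driven through either could look dependent on κB sites.

Would the planned checks catch this? Comparable transcripts argue against unequal transfection or an effect on the EF-1α promoter. They don't establish equal protein. Good expression in 293T shows that the plasmids work, but not how much Tax accumulates in inhibited Jurkats. The NF-κB reporter would fall under either explanation.

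What would separate them? I would blot for Tax in the same Jurkat harvest, across all conditions, including M22. If protein drops, I would titrate wild-type plasmid down to match that level without inhibition. If that smaller amount still induces your gene well, Tax loss doesn't explain the result.

So I wouldn't drop the CRE and SRF mutants on transcript evidence alone. I'm unsure how large any protein loss would be, but confident that the current design would miss it. Hold the order for the blot. If induction disappears at comparable Tax protein, starting with just the κB mutants is reasonable. Otherwise, keep all three sets.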